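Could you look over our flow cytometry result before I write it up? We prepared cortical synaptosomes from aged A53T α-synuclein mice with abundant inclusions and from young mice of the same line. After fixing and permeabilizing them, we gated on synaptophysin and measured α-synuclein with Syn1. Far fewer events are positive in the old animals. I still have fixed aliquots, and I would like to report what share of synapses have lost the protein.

Use those aliquots first. Aggregation may hide Syn1's epitope, residues 91–99, so negative events could still contain protein. Split each mouse's sample, staining one tube with Syn1 and another with an antibody to residues 130–140. Gate on synaptophysin and calculate background-subtracted mean fluorescence per mouse, including the dim events. Report 100 × (1 − aged mean / young mean) for each antibody. A shared decline supports depletion. Keep percent positive secondary, since it depends heavily on antibody and cutoff. Extra loss with Syn1 suggests masking, although it does not prove it.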